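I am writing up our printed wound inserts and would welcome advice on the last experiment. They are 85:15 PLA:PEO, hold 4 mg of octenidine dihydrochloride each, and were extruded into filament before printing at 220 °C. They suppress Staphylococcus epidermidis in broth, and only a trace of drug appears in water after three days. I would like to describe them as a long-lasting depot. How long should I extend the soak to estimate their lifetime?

A release curve describes the polymer only while the liquid can dissolve much more drug than it receives. Your water may fail that condition, because octenidine processed near 220 °C can lose much of its water solubility and still inhibit bacteria. A longer soak would therefore not establish a depot.

Give some powder your extrusion heating followed by five minutes at 220 °C. Determine its solubility at 37 °C in 2 wt% Tween 20. The required volume is at least three times the load divided by that solubility, so 20 mL suits your 4 mg inserts only if solubility reaches 0.6 mg/mL.

Shake fresh inserts in that medium for a week, with water and broth in parallel, then extract what remains. If Tween removes most of the load within days, water was setting your slow rate. If the drug stays inside in both, the polymer is retaining it.

Do not quote the Tween curve as a lifetime in wounds, where delivery is probably lower. This heat effect is only lightly documented, so also compare heated and unheated powder in water.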